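No uptake, therefore dead protein: that would be my quick verdict on the succinate transporter I've been reading about, and it would be wrong. Millimolar TCEP, added as a protective reductant, can stop a healthy transporter. It probably occupies the substrate site through sheer numbers, though acidification may contribute.

Heart recordings have a similar trap. The pipette is loaded with caesium to silence potassium channels, but a little escapes through sodium channels, enough to cancel a small inward calcium current. Both additives are so abundant that a minor property dominates the result.

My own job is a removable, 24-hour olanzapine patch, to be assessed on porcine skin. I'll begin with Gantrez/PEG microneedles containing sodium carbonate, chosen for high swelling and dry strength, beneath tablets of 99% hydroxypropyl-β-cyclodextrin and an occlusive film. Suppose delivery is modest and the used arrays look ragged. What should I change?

I too have an auxiliary ingredient in huge excess, where its side effects could take over. Cyclodextrin corresponds to TCEP and caesium, and the swollen network to the proteins they act on, though I can't claim a shared mechanism. If I overlooked it, I'd blame my peeling technique and chase more swelling, while polymer stayed in the skin.

The remedy doesn't carry over. Those additives can be replaced, but with glucose instead of cyclodextrin, no detectable olanzapine gets through.

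So the gel has to change. Under cyclodextrin-rich tablets, Gantrez/PEG can lose its tips within the day despite good dry strength, which it doesn't do under glucose. PVA/PVP stays whole and delivers about as much. I'll cast 15% PVA, 10% PVP and 1.5% citric acid, dry it, and crosslink for three hours at 130 °C. Then I'll run it in skin for 24 hours with my tablet and a glucose control, checking arrays and unwiped pores under magnification before comparing delivery.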